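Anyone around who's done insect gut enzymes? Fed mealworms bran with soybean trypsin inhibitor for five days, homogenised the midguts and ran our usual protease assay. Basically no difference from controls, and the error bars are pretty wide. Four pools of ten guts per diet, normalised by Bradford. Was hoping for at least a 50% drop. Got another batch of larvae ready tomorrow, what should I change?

I'd change the assay first. If your usual one uses casein or azocasein, it measures total proteolysis and can hide a real drop in trypsin. Mealworms rely heavily on cysteine proteases in the acidic anterior midgut, which soybean inhibitor doesn't block, while the serine proteases work mainly in the alkaline posterior part. The larvae may also have compensated over five days, or eaten too little inhibitor.

Before feeding the new batch, preincubate control extract with 0, 1, 10 and 100 µg/mL inhibitor for 15 minutes. Run both your usual assay and a trypsin assay, using 1 mM BAPNA in 50 mM Tris, pH 8, read kinetically at 405 nm. If only BAPNA activity drops substantially, your usual assay is masking the effect. If neither does, check the inhibitor against bovine trypsin.

For tomorrow's larvae, I'd do the following:

- Use actively feeding larvae of similar weight, excluding freshly moulted ones and prepupae, whose empty guts add scatter. Aim for six to eight separately fed cups per diet, with one pool of five guts from each.
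- Apply the inhibitor in solution at about 1% of bran weight and dry without heat, treating control bran with water. Record larval weight and frass to check feeding.
- Sample at 24 hours as well as five days. An early drop followed by recovery suggests compensation.
- Separate anterior and posterior midguts, keeping their contents. Homogenise cold in a fixed volume per gut, without inhibitor cocktail, and spin.
- Assay posterior extracts with BAPNA without reducing agent, and anterior extracts with azocasein at pH 5.5 to 6 plus 3 mM DTT. Parallel wells with 10 µM E-64 will show the cysteine protease share.
- Report activity per gut as well as per mg, because Bradford also counts dietary protein.

If trypsin still doesn't fall, repeat the inhibitor titration on both diet groups. Greater resistance in the treated larvae suggests a switch to insensitive enzymes. Total activity may never fall by 50%, even with a working inhibitor.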